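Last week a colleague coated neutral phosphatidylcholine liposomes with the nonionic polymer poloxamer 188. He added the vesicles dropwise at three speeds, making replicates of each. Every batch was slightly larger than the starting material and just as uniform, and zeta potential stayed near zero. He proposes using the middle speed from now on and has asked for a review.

His choice is reasonable. Agreement among slow additions is suspect when polymer and vesicles carry opposite charges, because early vesicles reverse sign and probably capture later ones at every speed tried. That situation calls for testing a rapid injection into well-stirred excess polymer. His lipid and polymer are both neutral, however, so there is no charge reversal to create two mutually attracting populations. The nearly unchanged size and uniformity give no hint of clumping either. He should adopt the middle speed and carry on with his normal batch measurements.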